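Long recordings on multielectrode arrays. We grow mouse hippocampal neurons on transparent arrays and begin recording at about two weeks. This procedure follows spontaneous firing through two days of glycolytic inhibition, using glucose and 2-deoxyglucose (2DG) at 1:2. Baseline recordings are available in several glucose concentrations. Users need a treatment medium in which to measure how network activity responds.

1. Choose absolute concentrations before recording. Lowering both sugars at 1:2 can kill more neurons despite supplying less inhibitor, and an electrode cannot distinguish a quiet neuron from a dead one.
2. Prepare sister cultures with the arrays' cell density and medium volume, since both affect glucose depletion. Safe limits are not well established.
3. Test 10, 5, 2 and 1 mM glucose alone for 48 hours. This reveals simple deprivation, but a concentration that passes may still fail with 2DG.
4. Test glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM. This is the deciding step, and survival will probably be best at 10/20. Replace 2DG with mannitol in each control to match glucose and osmolarity.
5. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei across independent preparations. Accept only a mixture without excess death, trying more glucose if none passes.
6. Confirm survival beyond the recording period and a lower NADH/NAD+ ratio at about two hours, so that you record from living, inhibited neurons.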